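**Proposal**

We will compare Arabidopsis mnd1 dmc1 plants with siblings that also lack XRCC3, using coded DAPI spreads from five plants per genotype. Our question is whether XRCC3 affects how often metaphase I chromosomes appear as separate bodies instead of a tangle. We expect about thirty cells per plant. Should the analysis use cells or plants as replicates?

**Review**

Scoring by shape can overstate health, as when fly nerve branches stay long while their synapses decay. That error needs a conclusion that reaches beyond shape. It arises when tidy mnd1 dmc1 univalents are called repaired, although they can fragment once sisters separate at anaphase II.

Your univalents may well contain such damage. However, you are asking about metaphase I appearance itself, and a cell that fragments later was still untangled when scored.

Keep your chosen stage and use plants as replicates, since cells from one plant are not independent. Calculate each plant's tangled fraction, compare the two sets of five, and report the difference with a confidence interval.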